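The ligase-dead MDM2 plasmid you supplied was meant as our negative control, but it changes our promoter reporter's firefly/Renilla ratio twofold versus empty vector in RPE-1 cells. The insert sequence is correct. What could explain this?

The likeliest explanation is that ligase-dead MDM2 still inhibits p53. RING mutants retain the N-terminal domain that binds and masks p53's activation domain, and they often accumulate to high levels. RPE-1 cells have wild-type p53, so this can affect either luciferase. Look at the raw firefly and Renilla values separately first, then consider these causes:

1. Your promoter may respond to p53, directly or indirectly. Repeat with p53 knockdown, or with 5 to 10 µM nutlin-3a overnight to disrupt binding, treating the empty vector wells too. Knockdown is cleaner, and losing the difference would support this cause.
2. The Renilla control may be changing, since TK, SV40 and CMV promoters can respond to p53 and cotransfected proteins. If so, change its promoter or normalise firefly to total protein across several independent transfections.
3. The plasmid may be competing for transcription factors, or the preparation may be stressing the cells. Titrate 5 to 50 ng per well of a 96-well plate, keeping total DNA constant with the matching empty backbone, and use endotoxin-free preparations.

Keep the mutant, because comparing it with wild-type MDM2 at similar protein levels tests the need for ligase activity. Use empty vector as your baseline, and add a ligase-dead version carrying the p53-binding mutation G58A if you need a more inert control.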